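A laboratory spray test is meant to tell us how much pesticide harms an insect. We calculate doses from the label, but the pack may hold substantially less active ingredient than it claims. Then every dose falls short, however well we weigh, and the chemical looks too safe.

Now take immunology. Blood cells treated with the protein alpha-1-antitrypsin yield a fluid that damps an inflammatory signal, but only with some commercial preparations, probably those rich in free thiol groups. In both cases, a property of the purchase passes for a property of the substance.

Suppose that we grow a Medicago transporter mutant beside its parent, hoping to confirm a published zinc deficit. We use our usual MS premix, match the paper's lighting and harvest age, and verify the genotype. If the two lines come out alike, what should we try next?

Notice that we have matched the medium only by name, which leaves room for two laboratories to get different, perfectly repeatable answers. Commercial MS can contain citrate, 50 µM in one product, that the standard recipe lacks. In Arabidopsis, citrate can lower iron and expose a mutant's zinc deficit. For Medicago that is only a suspicion, but we risk dismissing a real defect. And whereas assaying the pesticide reveals its error, assaying our medium's metals would miss citrate entirely.

So build the baseline from individual salts, and add 0, 50 and 100 µM citrate at matched pH. Grow both lines on these, on our premix and on the paper's medium. If citrate explains the disagreement, matching each medium's citrate concentration should reproduce its mutant-to-parent zinc ratio.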